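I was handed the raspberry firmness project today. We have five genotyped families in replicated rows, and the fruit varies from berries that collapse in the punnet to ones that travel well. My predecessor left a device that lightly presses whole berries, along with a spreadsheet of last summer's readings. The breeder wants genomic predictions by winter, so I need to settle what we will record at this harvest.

I suspect one press mixes skin with flesh. In strawberry, scoring them separately by hand can capture much more genetic signal, though that evidence is thin and may not transfer to raspberry. I will train the crew together to rate skin by rubbing and flesh by squeezing, each from 1 to 9, after the device has read the berry. I will adjust for assessor and picking date. Both scores stay primary unless the device equals their heritability and prediction accuracy in held-out genotypes. Merely correlating with them won't persuade me.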